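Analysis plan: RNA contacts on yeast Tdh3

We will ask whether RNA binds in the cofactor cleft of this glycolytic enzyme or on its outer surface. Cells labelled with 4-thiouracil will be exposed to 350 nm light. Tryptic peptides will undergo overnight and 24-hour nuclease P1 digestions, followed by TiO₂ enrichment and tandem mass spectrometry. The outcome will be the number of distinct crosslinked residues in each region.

The conventional search would specify just +306.0253 Da, the monophosphate expected from P1. Under these conditions, however, that omits the most frequently identified adduct, +385.9916 Da, and could undercount either region. Its second phosphate lies predominantly on the nucleotide, for reasons that remain unresolved.

We will therefore search both masses together and measure any gain against a monophosphate-only search, holding the false discovery rate at 1%. If the two-phosphate adduct contributes additional matches with convincing fragmentation, it will enter the regional counts. Otherwise, we will exclude it from this dataset.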